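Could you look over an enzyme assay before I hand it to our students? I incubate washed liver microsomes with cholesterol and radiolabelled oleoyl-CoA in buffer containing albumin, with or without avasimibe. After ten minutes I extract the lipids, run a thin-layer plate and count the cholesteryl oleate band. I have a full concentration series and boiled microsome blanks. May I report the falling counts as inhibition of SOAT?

Yes, report them as SOAT inhibition and fit an ordinary concentration-response curve. Calculate percent activity as 100 × (drug counts − blank) / (vehicle counts − blank), plot it against log concentration, and estimate the IC50 from independent preparations. Keep the solvent equal in every tube, and make sure that product formation is linear with time and protein. State the protein, albumin and substrate concentrations, because the apparent potency of a lipophilic inhibitor depends on them.

Avasimibe does cause trouble when someone treats living cells and attributes a downstream membrane behaviour to esterification. It can also suppress glucosylceramide synthase, so that behaviour might reflect altered sphingolipids. Such work calls for ceramide and hexosylceramide measurements, along with pactimibe and eliglustat comparisons.

Your readout, however, is SOAT's own product, formed from supplied substrates in a cell-free reaction. Washed microsomes given no UDP-glucose are making essentially no glucosylceramide, so suppressing that reaction cannot explain the lost counts. The students can run the assay with the controls you already have.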